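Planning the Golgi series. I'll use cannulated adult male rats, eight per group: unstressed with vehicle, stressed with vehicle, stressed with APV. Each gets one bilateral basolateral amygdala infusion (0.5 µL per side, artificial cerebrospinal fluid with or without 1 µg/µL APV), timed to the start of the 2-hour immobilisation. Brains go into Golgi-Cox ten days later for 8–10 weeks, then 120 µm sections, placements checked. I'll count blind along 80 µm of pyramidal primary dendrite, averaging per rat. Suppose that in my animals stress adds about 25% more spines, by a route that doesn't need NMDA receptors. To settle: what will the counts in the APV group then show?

If the stress route doesn't need NMDA receptors, blocking them leaves the gain intact. Could APV itself remove spines and mimic prevention? I have no unstressed APV group to show that directly, but it would have to strip about a fifth of the spines and keep them off for ten days. This is a single 0.5 µg dose per side of a reversible antagonist that clears within hours, in adult tissue, so a loss that large and lasting is implausible. Cannula and infusion damage are shared by all groups. The APV counts should therefore match the stressed vehicle group, at about 25% above the unstressed rats, within animal-to-animal scatter.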